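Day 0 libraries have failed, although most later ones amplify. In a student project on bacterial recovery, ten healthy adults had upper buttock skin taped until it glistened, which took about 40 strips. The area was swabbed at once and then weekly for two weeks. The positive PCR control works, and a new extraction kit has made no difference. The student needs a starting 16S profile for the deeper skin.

The tape has probably removed the bacteria you wanted. Their DNA becomes undetectable here by approximately 15 strips, and extra PCR cycles would mainly amplify contaminants.

Start again on fresh skin. Give 0, 5 and 10 strips their own patches on one buttock, treating 10 as the deep reference. Create wounds on the opposite side with just 15 strips, one for each return visit, so no patch is disturbed twice. Because labs have had inconsistent results, verify these depths locally by qPCR, and go shallower if the reference does not clearly exceed blank swabs.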